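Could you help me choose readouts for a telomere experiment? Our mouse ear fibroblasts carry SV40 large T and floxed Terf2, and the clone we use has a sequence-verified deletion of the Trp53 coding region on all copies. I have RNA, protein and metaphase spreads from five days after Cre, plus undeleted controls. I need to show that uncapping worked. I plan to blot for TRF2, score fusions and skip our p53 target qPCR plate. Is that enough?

Yes, go ahead. That plate would be worth running if large T were the only thing holding p53 back, because prolonged uncapping can then induce p53 targets despite the inhibition. Your clone has lost the coding region, so no amount of damage can produce a p53 response. Blot for TRF2 and its partner RAP1 beside the undeleted controls, with a loading control, and score end-to-end fusions on coded slides. Loss of both proteins together with more fusions will show that the telomeres were uncapped.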